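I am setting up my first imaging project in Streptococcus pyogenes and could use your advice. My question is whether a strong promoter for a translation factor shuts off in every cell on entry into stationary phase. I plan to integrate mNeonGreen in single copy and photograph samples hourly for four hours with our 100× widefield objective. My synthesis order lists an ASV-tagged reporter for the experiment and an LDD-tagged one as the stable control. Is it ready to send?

Make LDD your experimental reporter, using the species' own full ssrA tag, and use untagged mNeonGreen as the stable control. In S. pyogenes, ASV cells are almost invisible by widefield even while growing, so you would have little fading to watch. LDD cells remain visible, yet shed roughly half their fluorescence within three hours once translation stops.

Those expectations come from one strain and promoter. Confirm that your growing cells clearly exceed a promoterless control, then compare stationary cells with a translation-blocked sample. Expect shutdown to appear as gradual dimming over hours.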